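Living cells react to being prepared, and the reaction can pass for their nature. Cartilage cells freed by overnight digestion make stress proteins during their release, distorting the protein profile attributed to the joint. Lightly fixing the tissue beforehand stops them from responding. Likewise, MC3T3-E1 bone precursor cells switch on a stress signal for hours after replating, possibly because spreading stretches their membranes. Their apparent resting level is inflated unless they are seeded a day ahead.

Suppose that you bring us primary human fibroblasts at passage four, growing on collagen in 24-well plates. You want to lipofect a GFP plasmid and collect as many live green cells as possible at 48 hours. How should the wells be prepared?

Here the provocation is lipofection. In sensitive cancer lines it triggers apoptosis, a self-destruction programme run by caspases. If your fibroblasts respond similarly, they will seem inherently hard to transfect. You cannot fix cells that you need alive, or wait for dead ones to recover.

We suggest trying the pan-caspase inhibitor Q-VD-OPh, which can raise both survival and the expressing fraction in such lines, although its benefit in primary cells is unestablished. Add 10, 30 or 100 µM in complete medium 20 minutes before the complexes, and leave it until collection. Run triplicates against matched DMSO, pool floating and attached cells, and count live green ones. If yield rises, adopt the lowest fully effective dose.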